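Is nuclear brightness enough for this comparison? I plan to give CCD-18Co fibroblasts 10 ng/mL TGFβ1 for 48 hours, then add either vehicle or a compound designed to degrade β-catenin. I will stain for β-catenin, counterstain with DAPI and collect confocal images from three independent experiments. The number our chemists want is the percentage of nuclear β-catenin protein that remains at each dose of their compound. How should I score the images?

Measure the mean β-catenin intensity inside each DAPI outline and subtract the nuclear background from a secondary-only control. Keep staining and acquisition settings identical, and avoid saturated pixels. Check that nuclear size is similar across doses, and if it isn't, sum the corrected signal over each nucleus.

Nuclear brightness misleads when it is taken as proof of canonical Wnt activation. In these cells, 48 hours of TGFβ raises both nuclear and cytoplasmic β-catenin without turning on Wnt transcription. That response varies between labs, so anyone claiming activation should check their own cultures with the nuclear:cytoplasmic ratio and AXIN2 mRNA or a TOP/FOP reporter.

Your chemists, though, are asking how much protein is left in the nucleus, and nuclear intensity answers that directly. A ratio could even hide a working compound, because halving the protein in both compartments would leave it unchanged.

Within each experiment, divide the corrected nuclear signal at each dose by that of the TGFβ-plus-vehicle wells and multiply by 100. Send the chemists those percentages, with their spread across the three experiments.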